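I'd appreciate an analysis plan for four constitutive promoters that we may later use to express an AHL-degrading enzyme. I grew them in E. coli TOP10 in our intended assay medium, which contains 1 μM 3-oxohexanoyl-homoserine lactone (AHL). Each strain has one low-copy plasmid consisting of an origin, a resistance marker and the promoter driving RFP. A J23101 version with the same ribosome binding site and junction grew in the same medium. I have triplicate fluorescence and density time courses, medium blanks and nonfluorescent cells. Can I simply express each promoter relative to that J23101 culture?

Yes, that culture is the right reference. Giving AHL to a J23101 strain becomes a problem when the cells also contain LuxR, because the pair can repress the promoter and inflate everything divided by it. Your plasmids carry only an origin, a marker and the reporter, and TOP10 has no luxR gene. AHL alone is not expected to cause that repression, so the ordinary comparison in a shared medium applies.

1. Subtract the medium blank from each density reading to obtain OD. Subtract the fluorescence of the nonfluorescent cells at a comparable density to obtain F.
2. Plot the logarithm of OD against time for each well, and select the straight stretch that marks exponential growth. Leave out early readings that are barely above the blank, along with any that saturate the detector.
3. For each interval in that stretch, divide the increase in F by the elapsed time and by the mean OD. This gives S = (dF/dt)/OD, which reflects reporter production per cell.
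4. Average S over the stretch for each well, and then average the three J23101 wells to get the reference value.
5. Calculate Relative Promoter Units as S(candidate)/S(J23101), with both values taken from the medium containing 1 μM AHL and read at the same instrument settings. A result above one means that the candidate is stronger than J23101 under your assay conditions.
6. Give the mean and spread for each candidate, allowing for variation in the reference as well. If two candidates are close, repeat them from independent colonies on another day before ranking them.
7. Report the host, backbone, medium and temperature, and state that the reference had 1 μM AHL and no LuxR.

Your constructs already share the features that need to cancel in the ratio, and the medium is the one in which you intend to use them. You can go ahead with the data you have.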